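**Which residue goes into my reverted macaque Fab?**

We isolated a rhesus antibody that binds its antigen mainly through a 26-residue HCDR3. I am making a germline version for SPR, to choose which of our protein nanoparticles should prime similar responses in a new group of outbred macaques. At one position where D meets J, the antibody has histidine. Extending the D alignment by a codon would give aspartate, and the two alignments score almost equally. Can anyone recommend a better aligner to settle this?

**Best answer**

Even a perfect aligner would tell you only what happened in the original monkey. Your Fab has to represent B cells in the animals you will immunize, and each of those builds its own junctions. After trimming, nucleotide addition and the contribution from J, the usual residue at that spot could be something other than histidine or aspartate. Leaving histidine in is risky too, because a mature residue may help binding and make a poor nanoparticle look usable.

Let the macaque population decide:

1. Get deep heavy-chain repertoires from several macaques that have never met the antigen. In humans, long-HCDR3 precursors can be rarer than one per million sequences, so plan on very large datasets.
2. Revert the D and J residues that are plainly templated, using rhesus reference genes.
3. Write an amino acid pattern from the D motif to the J-encoded end of HCDR3. Keep the spacing exact, anchor the end, and let your disputed position match anything. At mutated D positions, accept either the germline or the mature residue.
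4. Search 26-residue loops first, with no requirements on the V-D junction. Add other long loops if you get few hits.
5. Count each clonotype once per animal, so that an expanded clone cannot swing the answer. For each of the twenty amino acids, divide its count at the open position by the total matches.
6. Put the most frequent residue in your Fab, even if you expect a worse SPR signal.

Check that it appears in independent clonotypes from several animals and still leads when you remove each animal in turn. Report a sparse or nearly tied tally as uncertain.

The support for this approach is narrow and comes from human antibody work, and better priming has not been demonstrated. One Fab also misses junctional diversity and may retain other mature residues, so test your best particles against a range of natural macaque junctions.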